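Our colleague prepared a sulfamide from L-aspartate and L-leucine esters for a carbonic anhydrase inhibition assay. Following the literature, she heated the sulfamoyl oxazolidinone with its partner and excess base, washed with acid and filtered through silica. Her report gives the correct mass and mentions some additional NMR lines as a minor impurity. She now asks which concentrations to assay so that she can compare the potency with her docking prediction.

Measure the diastereomer ratio before choosing any concentrations. If the additional lines sit beside the α, β and carbonyl carbon signals, they may represent a substantial amount of epimerized product. Faithfully following the literature does not exclude this, and her workup would probably retain it. She would then be comparing the potency of a mixture with a model of one stereoisomer.

She should integrate resolved NH signals or HPLC peaks for both crude and purified material, and verify separation by adding a reference prepared from D-leucine ester. LC-MS will distinguish symmetrical byproducts by their different masses.

If it is a mixture, I recommend resynthesis. One ester hydrochloride is heated without base in acetonitrile with 3.3 equivalents of sulfuryl chloride (60 °C, 24 hours, gases trapped). After evaporation and ether extraction, the crude sulfamoyl chloride is mixed with its partner in ice-cold dichloromethane. Triethylamine goes in last, followed by only 30 minutes at room temperature. This avoids hot base, the suspected but unproven cause, so the replacement needs the same analysis before it is assayed.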